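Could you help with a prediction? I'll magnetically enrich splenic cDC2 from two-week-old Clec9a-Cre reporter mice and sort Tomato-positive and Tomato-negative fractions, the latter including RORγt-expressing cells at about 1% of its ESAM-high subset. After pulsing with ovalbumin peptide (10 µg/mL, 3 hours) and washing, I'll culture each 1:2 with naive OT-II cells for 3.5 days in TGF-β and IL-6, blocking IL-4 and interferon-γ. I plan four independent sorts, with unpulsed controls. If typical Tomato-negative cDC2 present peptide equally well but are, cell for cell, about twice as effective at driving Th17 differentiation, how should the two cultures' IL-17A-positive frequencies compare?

Let's put the two wells side by side. Each has the same number of sorted cells, the same peptide pulse, the same naive T cells and the same cytokines. We are also taking presentation to be equal. One difference that does not cancel is the RORγt-expressing population, which enters only the Tomato-negative well, and unpulsed controls would not reveal an antigen-dependent effect of those cells.

So let's count them. At 1% of the ESAM-high subset, they make up at most 1% of the fraction, or no more than one per 200 T cells. To add as much Th17-driving activity as the entire Tomato-positive population, each would need to be roughly a hundred times as effective as a Tomato-positive cDC2. To erase the advantage, they would need to suppress responses across a well in which ordinary peptide-bearing cDC2 outnumber them at least a hundredfold. Secreted factors can give rare cells some reach, but we already supply TGF-β and IL-6, so either effect is unlikely. Even if they made IL-17A themselves, they would be too few to matter among expanding T cells, and an OT-II gate excludes them.

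We should also ask whether the readout can show the difference. Added cytokines give both wells a shared push, and frequencies cannot keep doubling near a plateau. That would matter if the Tomato-positive culture already converted most responsive cells, but a 3.5-day culture with TGF-β and IL-6 usually leaves considerable room.

We should therefore expect the Tomato-negative culture to have the higher IL-17A-positive frequency among OT-II cells, by roughly twofold, or somewhat less if responses are high. As an illustration, 10% with Tomato-positive cells would correspond to about 20% with Tomato-negative cells. That difference would reflect the typical cDC2 in the fraction, with little contribution from the rare RORγt-expressing cells.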